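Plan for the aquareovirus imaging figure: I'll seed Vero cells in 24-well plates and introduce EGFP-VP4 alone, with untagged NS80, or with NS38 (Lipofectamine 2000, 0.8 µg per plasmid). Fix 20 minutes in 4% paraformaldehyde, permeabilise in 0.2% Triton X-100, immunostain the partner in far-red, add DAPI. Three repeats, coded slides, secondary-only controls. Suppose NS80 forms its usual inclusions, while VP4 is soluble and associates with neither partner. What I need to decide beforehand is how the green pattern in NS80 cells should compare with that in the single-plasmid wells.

The green pattern should look essentially the same with NS80 as in the single-plasmid wells: diffuse fluorescence, with no enrichment in the inclusions. The difference will be in the far-red channel, where NS80 will form bright cytoplasmic globules. Green should also stay diffuse in the NS38 wells.

A soluble protein concentrates in an inclusion when something there holds it, and VP4 has no such interaction here. If the fusion can enter the inclusions, their green intensity will resemble that of the surrounding cytoplasm. If they are too densely packed to admit it freely, they will appear as dimmer patches. Both appearances mean that it has not been recruited.

Could the EGFP tag draw the fusion in anyway? It would need an affinity of its own for NS80, or a strong tendency to aggregate. EGFP is highly soluble, dimerises only weakly, and is routinely used as a tag in inclusion recruitment assays because it generally stays dispersed. NS80 is also untagged, so the scaffold offers no second EGFP for it to pair with. Paraformaldehyde will crosslink whatever fusion happens to be inside an inclusion, but that should not produce a bright focus from an evenly distributed protein. The tag gives me no reason to change the prediction.

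On the coded slides, I'll choose cells with both green signal and clear far-red inclusions, and compare them with single-plasmid cells of similar brightness. Overall brightness may differ after cotransfection, so distribution is what I'll score. The ratio of green inside an inclusion to green in the adjacent cytoplasm should be about one or somewhat lower in all three repeats. For the figure, I'll show separate channels, a merge and a line scan across an inclusion, where the far-red peak should have no matching green peak.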